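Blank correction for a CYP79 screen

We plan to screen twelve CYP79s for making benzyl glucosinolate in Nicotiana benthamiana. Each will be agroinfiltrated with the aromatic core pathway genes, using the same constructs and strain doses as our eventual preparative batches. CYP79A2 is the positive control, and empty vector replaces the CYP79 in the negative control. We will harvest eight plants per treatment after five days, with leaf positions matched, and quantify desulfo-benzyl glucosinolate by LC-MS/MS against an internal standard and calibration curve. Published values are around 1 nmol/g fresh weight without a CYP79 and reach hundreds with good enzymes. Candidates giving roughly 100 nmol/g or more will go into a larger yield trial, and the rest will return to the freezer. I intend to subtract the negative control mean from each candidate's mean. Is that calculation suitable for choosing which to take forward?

The background you expect is about one percent of your cutoff, which limits how much any blank correction can matter. A candidate measuring 150 nmol/g becomes 149, and one measuring 20 becomes 19. Variation among infiltrated plants will almost certainly exceed that adjustment, even with eight plants averaged. Subtracting the same number from every candidate also leaves their order unchanged.

Strictly, subtraction assumes that the background stays the same when a CYP79 is added. That may not hold, since an introduced enzyme could compete for phenylalanine, or make other oximes that compete for the core pathway. But losing the background entirely would shift your estimate by only about 1 nmol/g, and it would have to rise many times over to carry a poor candidate to 100. This would matter if you were claiming weak activity on phenylalanine from a value of 2 or 3 nmol/g. Those candidates are going back in the freezer either way.

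A high yield could also reflect better expression or a better fit with the downstream enzymes, as opposed to better catalysis. For your purpose, those are all legitimate reasons to choose a candidate. You are using the same constructs and strain doses as in the preparative batches, so the screen measures the performance you want to scale up.

The remaining risks are covered by the design. Replacing the CYP79 with empty vector keeps the bacterial load comparable, and your own negative control will show whether the background really is as low as you expect. CYP79A2 will show that the core pathway and infiltration worked, so a failed run should not be mistaken for twelve poor enzymes. Matched leaf positions limit differences due to leaf age, while the internal standard and calibration curve support comparison with an absolute cutoff. A candidate sitting very near 100 could fall on either side by chance, but your threshold is approximate and the larger trial will refine the yields.

I am confident the calculation is suitable. Subtract the negative control mean and take forward the candidates at roughly 100 nmol/g or more.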